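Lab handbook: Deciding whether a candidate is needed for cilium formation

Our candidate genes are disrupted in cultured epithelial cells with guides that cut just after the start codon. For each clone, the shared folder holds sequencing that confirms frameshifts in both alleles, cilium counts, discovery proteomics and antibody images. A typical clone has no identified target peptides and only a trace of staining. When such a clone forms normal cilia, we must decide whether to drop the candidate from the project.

1. Keep the candidate for now. Early frameshifts can leave up to roughly a tenth of normal protein, which might suffice for cilia. This estimate comes from one protein, and others may leak more or not at all.
2. Measure the mRNA by qRT-PCR and predict the product of the next in-frame ATG. A surviving transcript may yield protein with its key domains intact. Neither intervening out-of-frame ATGs nor missing peptides exclude this.
3. Check the trace with a second antibody, because agreement in the expected compartment suggests real protein.
4. Delete the whole gene independently, since the decision depends on having a true null. Confirm transcript loss and check the locus, because deletions can produce rearrangements.
5. Stain wild type (W), mutant (M) and null (N) together in replicate. Calculate (M − N)/(W − N) from mean unsaturated intensities, because signal above the null estimates what remains.
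6. Count cilia in the null before dropping the candidate. If no null exists, record "strongly reduced expression, requirement unresolved", because normal cilia in the frameshift clone cannot establish dispensability.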